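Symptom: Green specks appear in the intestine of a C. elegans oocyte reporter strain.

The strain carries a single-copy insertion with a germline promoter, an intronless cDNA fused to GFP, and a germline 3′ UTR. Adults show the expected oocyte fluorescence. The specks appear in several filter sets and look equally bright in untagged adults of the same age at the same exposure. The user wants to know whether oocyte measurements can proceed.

Native introns can contain enhancers, so a germline promoter driving a genomic coding region may also give intestinal expression, possibly through GATA-factor sites. Gut signal from such constructs needs testing before it is dismissed.

This construct uses an intronless cDNA, so that cause is absent. Other kinds of misexpression are possible, but nothing here suggests them, because the specks span several channels and match the untagged animals. Read them as ordinary gut granule autofluorescence. Outline the oocytes, subtract the corresponding background from untagged worms, and proceed with the measurements.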